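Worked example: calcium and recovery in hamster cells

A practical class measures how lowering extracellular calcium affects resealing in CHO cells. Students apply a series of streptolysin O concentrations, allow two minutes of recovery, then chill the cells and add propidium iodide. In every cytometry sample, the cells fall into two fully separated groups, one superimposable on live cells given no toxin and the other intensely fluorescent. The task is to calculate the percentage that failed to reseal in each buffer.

Place one gate in the valley and count the cells above it. This choice misleads when partial repair shifts the dim peak or leaves intermediate cells, which requires gating at the no-toxin peak's upper edge. Here the dim group matches unwounded cells and nothing lies between the groups, so the ordinary gate is sound. For each buffer and dose, report 100 × (P − P₀)/(100 − P₀), where P is the treated bright percentage and P₀ the untreated one. Laboratories see differing patterns, so repeat the overlay whenever conditions change.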